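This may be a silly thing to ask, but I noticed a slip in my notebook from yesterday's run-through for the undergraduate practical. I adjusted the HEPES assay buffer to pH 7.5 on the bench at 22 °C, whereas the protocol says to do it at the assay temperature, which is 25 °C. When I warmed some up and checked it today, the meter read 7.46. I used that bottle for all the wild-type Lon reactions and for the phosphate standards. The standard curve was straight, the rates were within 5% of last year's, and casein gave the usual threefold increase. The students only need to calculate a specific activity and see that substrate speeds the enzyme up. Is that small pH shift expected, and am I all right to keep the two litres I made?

Yes, that shift is expected, and you can keep the two litres. The pKa of HEPES falls by about 0.014 per degree, so warming from 22 to 25 °C should lower the pH by about 0.04, exactly as you measured. That is comparable to the variation between routine meter calibrations and too small to matter for this practical.

Your run-through also shows that the buffer does its job. The standards were linear, the rates matched last year's, and casein gave the usual stimulation, so the students will get both results they need. There is no reason to repeat anything or readjust the bottle.

To finish up:

- Write "pH 7.50 at 22 °C, measured 7.46 at 25 °C" on the label and in your notebook.
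- Use the same bottle for the class reactions and standards, since it is now a tested batch.
- Store it capped at 4 °C and away from light, as usual for HEPES.
- Bring the day's portion to 25 °C before the students start, because cold buffer would slow their first reactions.

If you want to hit the protocol value next year without warming the buffer, adjust it to 7.54 at 22 °C.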